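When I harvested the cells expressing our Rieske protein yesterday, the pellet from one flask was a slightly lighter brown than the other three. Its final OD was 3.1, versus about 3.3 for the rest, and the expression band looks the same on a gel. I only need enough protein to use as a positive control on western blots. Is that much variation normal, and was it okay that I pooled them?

Yes, that much variation is normal, and pooling them was fine. An OD of 3.1 versus 3.3 is a difference of about 6%, which you can get from diluting and reading a dense culture, or from slightly different aeration across the shaker.

The brown color partly reflects how much iron-sulfur cluster has been incorporated, but it also varies with the cells' own pigments, leftover medium and how tightly the pellet packed. Even if that flask had a little less cluster, it wouldn't matter for a western, where the antibody detects the denatured polypeptide. The matching expression band is the result that counts.

You probably don't even need to purify the protein, since whole-cell lysate usually makes a good positive control. I'd prepare it this way:

1. Resuspend cells equivalent to 1 mL of culture in about 300 µL of 1x reducing SDS sample buffer. Heat at 95 °C for five minutes and spin down the debris. If it's too viscous to pipette, sonicate it briefly.

2. On the first blot, load 5 to 10 µL each of 1:10, 1:100 and 1:1,000 dilutions. A band that is visible by Coomassie is usually far too much for a western, so leave an empty lane between the control and your real samples.

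3. Choose the dilution that gives a clear band at the exposure your samples need, and freeze single-use aliquots. Keep the remaining pellet at -80 °C as a reserve.

When you compare lanes, the recombinant band may run a little differently from the native one if your construct has a tag or lacks the membrane anchor. Purifying is only worth the effort if you later need a known amount for quantification, or if the antibody picks up E. coli bands near yours.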